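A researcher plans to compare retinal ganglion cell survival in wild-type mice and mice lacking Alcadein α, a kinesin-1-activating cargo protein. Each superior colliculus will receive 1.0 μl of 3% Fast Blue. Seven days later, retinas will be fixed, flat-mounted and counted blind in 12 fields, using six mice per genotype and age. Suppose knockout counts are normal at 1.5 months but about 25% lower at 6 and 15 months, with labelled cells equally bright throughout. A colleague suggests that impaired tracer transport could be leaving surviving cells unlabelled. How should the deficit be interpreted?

Fast Blue counts depend on transport as well as survival, so your colleague's concern is reasonable. However, the tracer travels back to the retina mainly by dynein, whereas kinesin-1 drives anterograde movement. An indirect effect is possible, but it would have to leave a quarter of the cells undetectable after seven days, which is ample time for labelling. General slowing should produce dimmer cells, and a constitutive defect should show at 1.5 months. You see neither.

A narrower possibility is that some older cells survive after losing their collicular connection or all transport, while their neighbours label normally. Retrograde tracing cannot strictly exclude this. But ganglion cells disconnected from their targets tend to die, and a quarter of the population persisting that way from 6 to 15 months, without an evident weakly labelled group, is less likely than cell loss.

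I would interpret the deficit as a real, adult-onset loss of about 25% of colliculus-projecting ganglion cells, arising between 1.5 and 6 months and changing little relative to wild type thereafter. Impaired tracer transport is an unlikely explanation. RBPMS staining of the flat mounts would provide transport-independent confirmation that the cell bodies are gone.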